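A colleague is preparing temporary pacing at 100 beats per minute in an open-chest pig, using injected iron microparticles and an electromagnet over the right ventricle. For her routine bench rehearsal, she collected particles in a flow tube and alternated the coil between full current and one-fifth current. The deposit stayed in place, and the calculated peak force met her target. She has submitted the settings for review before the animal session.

The rehearsal demonstrates retention, but these settings are unlikely to pace. Loose particles seem to excite the heart by coming away from the wall and striking it again. At one-fifth current they probably remain pinned, so each pulse just increases the pressure they exert. Neither peak force nor a fivefold current ratio shows that an impact occurs.

She should remove the baseline and leave the field off for most of the 600 ms cycle, starting with square pulses of 50 ms and pauses of 550 ms. Merely dipping to zero for a moment is unlikely to help. Some particles will wash away, and she should accept that.

Steady current belongs in the collection stage, during injection and for 30–60 seconds afterward. Once pulsing begins, she should confirm zero current between pulses, use a low-coercivity core, and watch for coil overheating.

Evidence in large hearts is sparse, so she should verify synchronized beats on arterial pressure. If her original program fails, recovering capture with the revised one, without reinjection, would identify the waveform as the cause.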